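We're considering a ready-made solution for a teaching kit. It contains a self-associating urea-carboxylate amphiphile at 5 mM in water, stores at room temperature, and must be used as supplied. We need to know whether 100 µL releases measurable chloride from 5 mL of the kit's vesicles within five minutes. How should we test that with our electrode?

The performance of a self-assembling compound can depend on its vehicle, so a failure may say little about the molecule itself. Some of these salts transport from DMSO yet show nothing significant from water. This is unexplained, and reports on aqueous delivery are mixed, so anyone calling the molecule inactive should first check from DMSO.

Your decision, though, concerns the solution as supplied. Even if water does suppress its activity, your customers would get that same result, and success from DMSO couldn't change your answer.

Add 100 µL straight from the bottle to the stirred vesicles, record for five minutes, and lyse with detergent to find total chloride. Compare replicates with water blanks, and report the outcome for the 5 mM aqueous product.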